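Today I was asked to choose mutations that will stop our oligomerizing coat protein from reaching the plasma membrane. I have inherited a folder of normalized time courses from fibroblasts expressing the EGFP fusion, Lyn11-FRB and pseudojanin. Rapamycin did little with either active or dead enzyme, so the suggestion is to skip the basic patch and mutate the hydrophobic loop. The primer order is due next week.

First I need to compare unnormalized localization with and without Lyn11-FRB. Skipping the basic patch assumes that PI(4,5)P2 is irrelevant, yet the anchor might already have displaced the lipid-sensitive molecules. I would never see that in this folder, where every cell has the anchor and starts at 100%.

I'll image the fusion alone, with anchor, and with everything, matching expression, DNA and timing and leaving out lipid probes. My measure will be L = 100 × membrane/(membrane + cytosol), from mean intensities. A free EGFP well will tell me the lowest those curves could have gone, which is 100 × L(EGFP)/L(baseline).

I also want about 14 hours of constitutively active 5-phosphatase IV without anchor, against inactive enzyme and fusion alone. Sister wells must lose membrane PI(4,5)P2 reporter and keep phosphatidylserine reporter. If only active enzyme lowers localization, the basic patch goes on my order, although that wouldn't prove direct binding.

The evidence for anchor interference is thin, and oligomerization or insertion could also explain the flat curves, so the loop remains a candidate.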